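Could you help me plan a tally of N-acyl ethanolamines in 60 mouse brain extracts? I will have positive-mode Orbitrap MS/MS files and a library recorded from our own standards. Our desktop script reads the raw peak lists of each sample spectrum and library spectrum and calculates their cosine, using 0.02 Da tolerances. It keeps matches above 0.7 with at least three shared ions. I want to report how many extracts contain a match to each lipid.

You can count from your script's output.

The extra work you may have heard about concerns fast repository searches. When positive-mode Orbitrap spectra of acyl amides go through FASST, most hits fail a 0.7 cosine cutoff once they are scored against the raw spectra, so those hits need rescoring before anyone counts them. Your lipids and instrument are the same, but your script already compares raw peak lists at your chosen settings. Rescoring would repeat the identical calculation.

Run the script, join the accepted matches to your sample sheet, and count the distinct extracts with a match to each lipid. State the tolerances, cosine cutoff and ion minimum beside the table.

Describe the matches as putative, since isomers can fragment alike, and confirm the important ones against your standards under identical conditions. Retention time within 0.1 minutes is a workable criterion. An extract without a match may still contain the lipid.

Go ahead with the tally as planned, with no rescoring step.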